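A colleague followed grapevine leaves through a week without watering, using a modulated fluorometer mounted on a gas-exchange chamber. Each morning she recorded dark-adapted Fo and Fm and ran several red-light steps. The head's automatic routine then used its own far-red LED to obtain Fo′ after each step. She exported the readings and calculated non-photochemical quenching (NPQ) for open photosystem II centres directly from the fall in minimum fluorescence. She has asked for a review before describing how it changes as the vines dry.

Such readings come from a weak measuring beam, and they scale with its intensity. In some fluorometers, turning on the internal far-red slightly strengthens that beam. Fo′ then reads high while Fo is unaffected. Because the true fall is small, a 2% increase can conceal roughly a third of modest quenching. Whether this chamber head behaves that way needs testing before she interprets any trend.

She should clamp an inert fluorescent standard in the chamber, keep her experimental settings, and toggle the far-red. The signal with it on divided by the signal with it off is g. A non-fluorescent blank will reveal additive offsets. A vine leaf cannot serve as the standard, because far-red changes how many of its centres are closed.

Unless g is 1, she should divide every value acquired under far-red by it. Next, she should remove a constant photosystem I signal from all values, either measured for her detection band or varied around 30% of Fo. She can then compute NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. Any exported Fo′ that the software derived from Fm′ must be ignored, as it presupposes equal quenching in the two states.

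Quenching can also relax during reopening, so the result needs a cross-check. After about ten seconds of far-red, she should record F′ immediately before a saturating pulse and Fm′ during it, repeating every 30 seconds through five minutes of recovery. With the same corrections applied, she should regress Fm/F′ − 1 on NPQclosed. The slope should match NPQopen/NPQclosed, and the intercept should lie near Fm/Fo − 1. Since the open reading comes first, by under a second, relaxation cannot explain a lower open value.

Centres must be almost fully and equally open, which excludes points under actinic light. Each leaf and day needs its own fit, because photoinhibition and state transitions can move the intercept.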